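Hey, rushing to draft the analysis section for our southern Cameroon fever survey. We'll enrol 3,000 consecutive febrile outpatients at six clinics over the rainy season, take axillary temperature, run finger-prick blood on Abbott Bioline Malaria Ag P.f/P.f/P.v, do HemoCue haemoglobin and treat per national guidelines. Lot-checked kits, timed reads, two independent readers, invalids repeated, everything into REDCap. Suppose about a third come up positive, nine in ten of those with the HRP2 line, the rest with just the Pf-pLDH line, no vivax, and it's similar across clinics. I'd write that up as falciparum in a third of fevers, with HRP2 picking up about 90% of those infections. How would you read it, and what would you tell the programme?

The result would mean roughly 900 patients with an HRP2 line and 100 with only Pf-pLDH. Lot checks, timed reads and two readers make faulty kits or misreading unlikely explanations. Absent vivax is also plausible in a largely Duffy-negative population. HRP2 persistence and incidental parasitaemia mean that a positive test need not explain the fever, but neither accounts for those 100 patients.

The weaker step is assuming that they have falciparum. HRP2 is usually the more sensitive marker, so low parasite density should mostly give the opposite pattern. Antigen excess can suppress the HRP2 line, but is unlikely to erase it in a tenth of positive outpatients. Deletion of pfhrp2 and pfhrp3 would fit, and the programme could read your sentence as evidence that the 5% threshold for changing tests had been crossed.

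However, southern Cameroon also has appreciable P. malariae and P. ovale. Neither makes HRP2 or has its own line on this cassette, and both make LDH closely related to the falciparum enzyme. Cross-reaction on the Pf-pLDH line could therefore produce exactly this pattern, though results differ between labs on whether this kit cross-reacts. Good kits would show it, both readers would agree, and it would recur across clinics. Nothing being collected separates this from deletions, although the policy consequences differ greatly. Nor is 90% a sensitivity estimate, since the cassette supplies its own denominator and omits infections missed by both lines.

I would report that a third of febrile outpatients were RDT-positive, with a tenth of positives showing only Pf-pLDH, species unconfirmed. Make one addition: collect dried blood spots at enrolment, so that all discordant cases and a sample of the others can undergo species PCR, followed by pfhrp2/3 typing of confirmed falciparum. Tell the programme to keep treating positives and await those results before changing tests. The cause is uncertain, but I am confident that the cassette alone cannot settle it.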